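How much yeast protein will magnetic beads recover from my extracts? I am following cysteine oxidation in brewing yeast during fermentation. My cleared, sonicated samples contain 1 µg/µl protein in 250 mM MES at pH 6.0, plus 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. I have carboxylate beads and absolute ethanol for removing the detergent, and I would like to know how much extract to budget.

Most people would predict poor recovery from charge repulsion and raise the pH, but that overlooks ethanol's apparent ability to aggregate denatured protein onto negative beads. This process, SP3, works in your buffer as it stands, so budget for roughly 90% binding, with further losses before you have peptides. Mix 200 µl of extract with 2 mg of beads, add 400 µl of ethanol, shake for five minutes and apply the magnet. Experience with this buffer is mainly mammalian, so compare equivalent portions of supernatant and input on a gel first.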